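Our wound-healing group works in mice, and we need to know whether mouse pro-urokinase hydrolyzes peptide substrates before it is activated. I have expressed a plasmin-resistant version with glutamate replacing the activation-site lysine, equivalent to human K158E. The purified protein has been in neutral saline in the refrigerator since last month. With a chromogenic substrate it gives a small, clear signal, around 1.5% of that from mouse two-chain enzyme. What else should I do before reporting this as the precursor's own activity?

Most people would add replicates, confirm a single band on a gel, and trust the mutation to keep the protein single-chain. Yet resistance to plasmin does not mean resistance to every protease. Human urokinase appears to cut its K158E precursor after the glutamate, even at 4 °C, creating normal active enzyme. Conversion of a percent or so could explain your whole signal and barely show on a gel. The human evidence is modest, and whether it extends to mouse needs checking, so start with a new batch.

1. Immediately after affinity purification and dialysis, put the protein in phosphate-buffered saline, pH 7.4, with 10 mM benzamidine to restrain cleavage reversibly.
2. On each measurement day, concentrate one portion if necessary, then pass it through size exclusion into inhibitor-free buffer. Any benzamidine carried over will lower the rate.
3. Measure without delay, starting with 100 nM protein and 50 µM substrate at 37 °C. Include a blank and mouse two-chain enzyme, and throw away unused protein.
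4. Run reducing and nonreducing gels every time, since the column cannot separate the full-length forms. For human protein, reduced bands near 36 and 24 kDa mean activation, whereas unreduced bands near 38 and 20 kDa mark a separate, nonactivating cut. Mouse sizes may differ, so compare with your standard.
5. Compute the apparent active fraction as f = v / [kcat × E × S / (KM + S)]. Here v is the rate minus the blank, E is total enzyme and S is substrate. Measure kcat and KM with the mouse standard.
6. Follow f from the first day, because lasting protection cannot be assumed. An increase beyond replicate scatter calls for new protein.
7. To identify the source of any cleavage, purify a catalytic serine-to-alanine mutant identically and store it beside a sample of your variant, both uninhibited. It should stay intact unless a foreign protease is present.

Report the fresh value, or an upper limit if it cannot be distinguished from the blank.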